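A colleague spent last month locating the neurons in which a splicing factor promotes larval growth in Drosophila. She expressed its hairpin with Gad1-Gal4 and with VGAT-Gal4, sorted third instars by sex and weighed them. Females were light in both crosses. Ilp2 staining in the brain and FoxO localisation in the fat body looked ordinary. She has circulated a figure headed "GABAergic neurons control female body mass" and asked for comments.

The heading is premature. These drivers cover different larval neurons, only some containing GABA, and VGAT-Gal4 reaches the insulin-producing cells (IPCs) while Gad1-Gal4 misses them. The light females could therefore have two explanations. Her ordinary stains cannot clear IPCs, which may also control size independently of insulin. She should try Ilp2-Gal4 knockdown, then repeat the VGAT-Gal4 cross with Ilp2-LexA and LexAop-Gal80, confirming that IPCs regain the protein. Recovered mass relative to matched controls would implicate them. Meanwhile, the heading should name Gad1-Gal4-expressing cells.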